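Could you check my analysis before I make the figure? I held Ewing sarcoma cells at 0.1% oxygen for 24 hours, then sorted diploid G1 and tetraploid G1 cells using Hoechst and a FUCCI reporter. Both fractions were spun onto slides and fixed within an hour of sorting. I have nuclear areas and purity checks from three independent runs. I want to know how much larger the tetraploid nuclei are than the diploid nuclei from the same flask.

Use the diploid fraction from each flask as your reference and compare the two directly.

That choice becomes risky when cells are expanded after severe hypoxia. Over several passages in normal oxygen, the sorted diploids' descendants can acquire enlarged nuclei and conceal the effect, so such work needs never-exposed diploids of matching passage. Your cells were fixed within an hour. They had no opportunity to drift, and your question concerns the difference between the fractions as collected.

1. Confirm that the purity checks are acceptable, and apply the same segmentation rules to every slide, excluding clumps and damaged nuclei.
2. Within each run, divide the tetraploid median area by the diploid median area.
3. Plot log2(area / diploid median) for both fractions, using shared bins.
4. Report the three ratios and their spread, treating each run as one replicate.

A doubling of volume at constant shape would give an area ratio of about 1.6, although flattening during the spin can alter that. State the fixation time in the legend and go ahead with the figure.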